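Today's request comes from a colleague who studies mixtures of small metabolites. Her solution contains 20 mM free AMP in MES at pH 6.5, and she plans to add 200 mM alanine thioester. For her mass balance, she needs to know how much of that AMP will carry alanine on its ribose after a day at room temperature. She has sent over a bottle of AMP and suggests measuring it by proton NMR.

Is AMP the right acceptor? I would object if it were standing in for the 3′ end of RNA. In near-neutral water, a 5′-phosphate monoester makes the diol much less reactive towards these thioesters, probably through a higher pKa, whereas RNA's diester behaves more like the bare nucleoside. That job would call for adenosine.

Here, though, free AMP is the very substance she is accounting for. Whatever its phosphate does to the reaction belongs in the answer, and adenosine would probably overstate her conversion. I'll use her bottle as she suggests.

I'll reproduce her concentrations, buffer and temperature, confirm the pH after adding thioester, and collect spectra from mixing through 24 hours. Her number is the H1′ area of the 2′-ester, 3′-ester and bis-ester combined, over the H1′ area of everything derived from AMP. I expect it to be small, but results differ from lab to lab, so I'll rely on the measurement. If the ester peaks are lost in the noise, I'll give her an upper limit.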